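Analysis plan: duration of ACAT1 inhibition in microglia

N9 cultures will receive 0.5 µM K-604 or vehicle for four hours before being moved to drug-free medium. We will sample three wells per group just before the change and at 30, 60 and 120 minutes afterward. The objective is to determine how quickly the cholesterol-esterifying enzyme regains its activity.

The primary outcome will be lysate ACAT activity in mixed micelles containing excess cholesterol, where earlier K-604 inhibition remains measurable despite detergent and dilution. Intact-cell oleate labeling is unsuitable because washout pushes it well past vehicle in N9 cells, whereas reconstituted activity simply returns to control in roughly an hour.

Both groups will be washed identically. At each harvest, we will calculate 100 × (treated activity per milligram of protein) ÷ (time-matched vehicle activity per milligram). We will report recovery as the earliest harvest from which this value stays near 100%.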